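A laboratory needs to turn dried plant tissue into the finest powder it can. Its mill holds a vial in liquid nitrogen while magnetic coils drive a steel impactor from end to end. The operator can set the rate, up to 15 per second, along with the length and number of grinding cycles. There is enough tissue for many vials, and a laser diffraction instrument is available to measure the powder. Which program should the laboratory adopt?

Most people would select the top rate and lengthen the run until the powder is fine enough. Their reasoning is that the number of blows is proportional to rate multiplied by time.

However, breakage also depends on the strength of each blow. The impactor needs time to cross the vial, and raising the rate shortens the time before the field reverses. If the stroke is cut short, the blows become more frequent but weaker. Size can then fall and rise again as rate increases, leaving powder about twice as coarse at the maximum as at the optimum. Repeating blows too weak to break small particles achieves little, and long runs may clump the fines. It follows that rate must be settled before time.

1. Begin at 10 per second with four 3-minute cycles, precooling for 5 minutes and cooling for 1 minute between cycles.
2. Grind fresh portions at 8, 10, 12 and 15 per second, using your intended load. Keep the spacing close near the best rate, since an error of two can add half again to the size.
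3. Rank the powders. Surface area per volume varies as 1/d, so the surface-weighted mean is D[3,2] = 1/Σ(vᵢ/dᵢ), where vᵢ is the volume fraction at diameter dᵢ. Check the coarse end with D90, the 90th-percentile diameter.
4. At the best rate, try four cycles of 1, 2, 3, 4 and 5 minutes, and take the shortest on the plateau.
5. Confirm that rate and its neighbors with independently milled loads.

If trials are impossible, use four 4-minute cycles at 10 per second. These settings rest on one material in one mill, and the explanations are untested, so repeat the comparison whenever the material, load or vial changes. The settings do not apply to ball or rotor mills.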